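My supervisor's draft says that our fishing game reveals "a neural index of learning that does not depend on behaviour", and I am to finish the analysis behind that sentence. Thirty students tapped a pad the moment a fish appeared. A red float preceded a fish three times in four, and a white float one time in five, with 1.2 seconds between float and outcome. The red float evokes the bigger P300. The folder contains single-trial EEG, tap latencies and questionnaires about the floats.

That sentence makes a prediction I can test: red should still beat white when the taps are equally quick. The grand averages can't tell me, because red trials include more occasions when the student was poised to tap. Even students who know the floats will sometimes just wait, and if the P300 follows readiness, their knowledge goes unrecorded on those trials.

First comes a table with one row per caught fish, listing student, float and latency. I'll add the parieto-occipital mean from 300 to 600 ms and the central contingent negative variation from 600 to 900 ms, which marks preparation. Both finish safely before the fish. Session halves get separate analyses, as do aware and unaware students.

The two decisive calculations follow. For every white trial, I find that student's unused red trials within 5 ms in latency, keep the one closest in time, and average red minus white over the pairs. Then I widen to 10 and 15 ms. Afterwards I use red trials only, pairing each student's quickest third with their slowest third and averaging quick minus slow.

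I'll plot these against the unmatched effect, resampling students for confidence intervals, and run cluster-based permutation tests in case my windows miss something.

If red wins at all three tolerances, the draft can claim cue sensitivity beyond response speed. If that advantage goes while quick minus slow looks like our original figure, I'll rewrite it as proactive cue use and let the questionnaires speak for knowledge. That would still be an association, and a faint knowledge signal could remain.

Fish after white floats are rare, so I won't trust individual scores. I also need to see latency overlap, the gap left after matching, and whether float-ignoring students supply most pairs. Any pairs borrowed across students get dropped in a rerun, and the unaware group is my alertness check. The literature is divided, so I won't edit anything until I've seen both results.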